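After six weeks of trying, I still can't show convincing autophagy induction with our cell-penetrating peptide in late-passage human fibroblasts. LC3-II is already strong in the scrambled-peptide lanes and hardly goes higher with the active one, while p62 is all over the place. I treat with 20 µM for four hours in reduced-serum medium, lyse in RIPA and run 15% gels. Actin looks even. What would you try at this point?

I'd measure flux, because old fibroblasts often accumulate LC3-II through slow clearance, and reduced serum may already be inducing autophagy.

1. Run untreated, scrambled and active peptide, each with and without 100 nM bafilomycin A1 for the last two hours. Include 250 nM Torin 1 as a positive control. More LC3-II with active than scrambled under bafilomycin supports induction.
2. Compare full and reduced serum. A lower baseline in full serum implicates your medium.
3. If bafilomycin adds little even with Torin, suspect poor lysosomal clearance and try earlier passages.
4. If only Torin works, try fresh peptide at 10 to 50 µM for two hours and check uptake.

Lyse in hot 2% SDS, since RIPA loses aggregated p62 to the pellet, and load less to avoid saturating LC3-II.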